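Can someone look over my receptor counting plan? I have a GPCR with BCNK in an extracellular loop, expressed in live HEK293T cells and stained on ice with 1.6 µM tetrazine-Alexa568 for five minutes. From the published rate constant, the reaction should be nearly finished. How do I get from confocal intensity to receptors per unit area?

Measure your labeled fraction against an independent receptor count, for example by fusing eGFP to the cytoplasmic tail. That rate constant describes solution chemistry. On cells, expect a 1-2 minute burst followed by a creep, ending around 20% at an exposed site and possibly lower near the membrane. You could be undercounting fivefold or worse.

1. Incubate some dye with 500-fold excess BCNK for 30 minutes to remove tetrazine quenching.
2. Run solution fluorescence correlation spectroscopy on it and on eGFP at your imaging settings. Brightness B is count rate divided by particle number.
3. Collect unsaturated, photon-counting equatorial images of 15-40 cells, sharing one membrane mask between channels.
4. Calculate N = mean counts / (pixel dwell time × B), dividing the eGFP result by 0.8 for dark protein.
5. Report N(dye) / N(eGFP) as efficiency and N(eGFP) / (πw₀z₀) as density, with w₀ and z₀ your lateral and axial focal radii.

Don't chase saturation. Longer or warmer incubations buy little, and higher doses can damage cells. Reports on yield do disagree, so see what your own loop gives.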